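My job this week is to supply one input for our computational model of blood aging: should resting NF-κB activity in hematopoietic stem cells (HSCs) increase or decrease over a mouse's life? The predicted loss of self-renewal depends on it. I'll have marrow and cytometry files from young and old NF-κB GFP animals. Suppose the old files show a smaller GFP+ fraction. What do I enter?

Most people would fit a downward slope to those fractions. I could get the sign wrong that way: one NF-κB GFP line shows proportionally fewer positive HSCs with age, although endogenous signaling proxies, assayed separately, rise.

I need fresh cells for HSC Il6 mRNA, HSC surface IL-6R and TLR4, and phospho-p65 in stem and progenitor cells. Inducibility and replating data can describe the reporter, but can't justify coding a cause for its decline. I'll take the slope's sign from the endogenous measures considered together.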